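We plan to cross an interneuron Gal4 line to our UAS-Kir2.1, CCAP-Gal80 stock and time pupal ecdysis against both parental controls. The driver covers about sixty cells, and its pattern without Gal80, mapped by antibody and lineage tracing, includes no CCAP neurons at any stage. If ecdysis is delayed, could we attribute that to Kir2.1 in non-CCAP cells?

An inhibitor in a genotype always makes me ask whether the conclusion needs it to work perfectly, since leftover activity can produce an effect that gets blamed elsewhere. With MIP-Gal4, for instance, CCAP-Gal80 leaves activity in the ecdysis neurons of abdominal neuromeres 1–4, and Burs-Gal80 or Pburs-Gal80 suppresses it better.

But Gal4 can only escape inhibition in cells that make it, and your driver puts none in CCAP neurons. The strength of their Gal80 is therefore irrelevant. Use your present stock, and if the animals are delayed relative to both parental controls, attribute that to Kir2.1 in the driver's non-CCAP cells.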